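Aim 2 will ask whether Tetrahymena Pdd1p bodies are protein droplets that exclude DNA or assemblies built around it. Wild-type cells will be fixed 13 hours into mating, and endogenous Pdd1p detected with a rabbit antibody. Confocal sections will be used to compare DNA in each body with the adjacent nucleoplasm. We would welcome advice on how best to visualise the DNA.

Review: Overexpression artefacts are the standard objection to droplet work, but you are examining the endogenous protein.

What concerns me is that one of your models would be accepted on the strength of a dark patch. A probe leaves dark patches both where its target is missing and where it fails to label that target. If you reach for the customary DAPI, the bodies will look dim, and you will seem to have demonstrated exclusion.

That conclusion would probably be backwards. An anti-DNA antibody lights these bodies up strongly, suggesting that they concentrate DNA. Why DAPI misses it is unknown, so no replacement dye should be trusted without comparison to the antibody.

Please specify a mouse antibody that binds double-stranded DNA irrespective of sequence, retaining DAPI for comparison. Adjust antibody concentration and permeabilization until contrast stabilises, because poor penetration could mimic a DNA shell around an empty droplet. Add DNase, RNase and antibody-omission controls, and describe the outcome as relative staining. For separate evidence that DNA lies inside, include FISH against a repeated germline-limited element.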